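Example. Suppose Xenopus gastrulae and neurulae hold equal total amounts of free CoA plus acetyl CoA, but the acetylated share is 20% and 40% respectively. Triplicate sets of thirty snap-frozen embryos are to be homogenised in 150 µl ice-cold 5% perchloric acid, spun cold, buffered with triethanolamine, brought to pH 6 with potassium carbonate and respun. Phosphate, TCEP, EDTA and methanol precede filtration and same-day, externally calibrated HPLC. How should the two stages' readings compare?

I first wonder whether acetyl CoA would hydrolyse, since that error wouldn't cancel: it lowers one peak while raising the other. But cold perchloric acid stops the enzymes, and the thioester tolerates brief cold acid and pH 6 well. Triethanolamine guards against alkaline overshoot, while TCEP and EDTA keep free CoA reduced. Making 40% look like 20% would require half the acetyl CoA to hydrolyse in neurulae alone, whereas I'd roughly expect a few percent in both.

Next I consider that external standards never meet the yolk pellet or potassium perchlorate precipitate. Losses there could lower the absolute amounts. However, both compounds are very soluble, and thirty embryos have much the same volume and yolk content at these two stages. Dilution and trapped liquid should therefore affect both stages similarly and cancel from the acetylated share.

I expect the readings to reflect the real difference, with similar totals and acetylated shares near 20% in gastrulae and 40% in neurulae. Neurulae should show about twice the acetyl CoA and three quarters of the free CoA, raising the acetyl CoA/free CoA ratio from about 0.25 to 0.67.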